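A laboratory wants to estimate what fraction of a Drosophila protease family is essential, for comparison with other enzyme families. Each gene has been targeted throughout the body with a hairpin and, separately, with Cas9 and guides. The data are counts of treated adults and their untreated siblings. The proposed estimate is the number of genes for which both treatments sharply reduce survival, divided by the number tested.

Let f be the essential fraction, s the probability that both treatments kill when a gene is essential, and q that probability when it is dispensable. The expected fraction of double hits is

D = fs + (1 − f)q.

Equating D with f assumes perfect detection and negligible q. Different off-targets do not make q negligible, because many unrelated injuries end in death, and boosted RNAi makes such injuries more common. How large q usually is remains unknown, so these counts cannot determine f.

The missing information must come from flies that lack the gene without carrying the reagents. For each hit, sequence two independent germline frameshifting deletions and count trans-heterozygotes against Mendelian expectations at the same temperature. Invert vials before eclosion to keep immobile adults countable. Score a gene as essential when its nulls die, ideally with rescue.

When nulls live, repeat each treatment in null and wild-type backgrounds. Continued killing indicates an artifact, while protection fits genetic compensation. Report the confirmed fraction as a lower bound, since the treatments can also miss essential genes.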